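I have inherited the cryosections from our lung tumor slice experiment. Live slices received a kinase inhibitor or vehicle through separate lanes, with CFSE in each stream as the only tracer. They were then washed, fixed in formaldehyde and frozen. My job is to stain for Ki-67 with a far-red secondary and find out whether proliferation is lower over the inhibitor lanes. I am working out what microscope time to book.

Will the lanes survive staining? I would worry if they were marked with Hoechst or SYTOX Green, which bind noncovalently and can spread to all nuclei when sections get wet. Those patterns need photographing dry beforehand. CFSE, however, attaches covalently to cellular proteins, which are now fixed in place, so a dry image should be unnecessary.

I will book one session, rehydrate, stain, mount and image both colors together. Then I will locate lanes by CFSE and compare Ki-67 area fractions in matching strips over inhibitor and vehicle.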